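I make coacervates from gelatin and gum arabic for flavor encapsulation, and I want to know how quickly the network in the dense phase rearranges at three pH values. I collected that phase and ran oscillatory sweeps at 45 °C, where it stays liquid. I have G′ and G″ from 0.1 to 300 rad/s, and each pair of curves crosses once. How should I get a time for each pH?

Fit both moduli together to two Maxwell modes, with shared, nonnegative parameters:

G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²].

Report the slower time, τ₁, checking that 1/τ₁ falls within your sweep. Use one mode if it fits equally well.

Simply inverting the crossing frequency is risky. Once the fast mode's viscosity exceeds about a quarter of the slow mode's, even a single crossing can track conformational motion instead of network rearrangement. Your times could then be severalfold to over tenfold too short, putting the pH series in the wrong order.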